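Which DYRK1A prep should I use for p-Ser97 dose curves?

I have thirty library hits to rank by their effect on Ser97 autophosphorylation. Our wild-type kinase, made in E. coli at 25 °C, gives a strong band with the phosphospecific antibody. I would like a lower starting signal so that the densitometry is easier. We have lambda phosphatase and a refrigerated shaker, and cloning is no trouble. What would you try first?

Use the refrigerated shaker together with a Y319E mutation. Induce a cold-shock vector with 1 mM IPTG for 24 hours at 6 °C, then purify cold without phosphatase.

Either stripping or chilling wild type will lower your band, but ATP will not bring it back. Ser97 is phosphorylated once as the kinase folds, apparently after activation-loop tyrosine phosphorylation. Mature protein has missed that opportunity, and cold may suppress the tyrosine step too. Glutamate at 319 substitutes for that step. Y319D also responds, but acidic changes at Tyr321 make the protein aggregate.

First run cold-expressed wild type and mutant with and without 100 µM ATP for two hours at 37 °C. Only the mutant should gain p-Ser97, although both should phosphorylate a peptide similarly. Then preincubate with your hits before adding ATP, calculate (compound − no ATP)/(vehicle − no ATP), and fit four-parameter logistic curves.

The mutant probably captures only some of the folding intermediate's behaviour, so confirm your best compounds on wild type by adding them before induction in cells.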